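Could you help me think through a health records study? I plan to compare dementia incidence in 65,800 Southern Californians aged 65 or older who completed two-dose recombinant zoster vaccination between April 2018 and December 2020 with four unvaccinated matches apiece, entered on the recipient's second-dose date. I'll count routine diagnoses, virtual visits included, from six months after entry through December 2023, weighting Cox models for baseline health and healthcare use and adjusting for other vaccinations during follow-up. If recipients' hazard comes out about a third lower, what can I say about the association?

I'll start with scale. With 329,000 people, roughly three counted years each and perhaps 1% annual incidence, I expect around 10,000 diagnoses, so chance won't explain a one-third reduction.

Could the pandemic manufacture it by changing who sought vaccination and care? Matches share entry dates, so both groups face the same disruption, and virtual visits count. If severe disruption covered roughly six of 36 months, even an extra 20% diagnostic shortfall among recipients would lower their total by only about 3%, against the 33% observed. Recipients probably stayed in closer contact with care, which would increase their diagnoses. Pandemic entrants might be unusually healthy, but if they supply roughly a fifth of person-time, even a spurious halving of their risk gives only a 10% overall reduction.

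I take ordinary selection more seriously. Cognitive decline can hinder completing two doses years before diagnosis, outlasting a six-month lag. If unrecorded frailty tripled risk and affected 10% of recipients versus 20% of matches, it would produce a ratio of 1.2/1.4, or about 0.86. Reaching 0.67 would take about 10% versus 40%, a large imbalance after accounting for health, healthcare use and other vaccinations. Some inflation is plausible, though.

I'd say that completing vaccination was associated with about a one-third lower adjusted hazard of diagnosed dementia in this population over up to roughly five years. The design supports that statement, and pandemic entry is unlikely to explain it. It doesn't establish that vaccination prevents a third of cases.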